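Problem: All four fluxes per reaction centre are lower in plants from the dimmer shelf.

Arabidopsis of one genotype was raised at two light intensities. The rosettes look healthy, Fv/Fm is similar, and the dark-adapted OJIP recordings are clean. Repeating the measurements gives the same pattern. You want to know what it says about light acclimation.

Fluorescence rises sigmoidally at first when photosystems share excitation. Standard fluxes ignore this, so better-connected, dim-grown plants can read falsely low.

1. Locate fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and maximum (Fm).
2. Normalise with VJ = (FJ − F50)/(Fm − F50) and W = (F100 − F50)/(FJ − F50).
3. Predict the unconnected rise, WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).
4. Compute C = (WE − W)/[VJ × W × (1 − WE)].
5. Multiply the fluxes by 1 + C, recording by recording.

Compare shelves with and without this adjustment, flagging differences that vanish or reverse. Evidence for the correction is limited, so label adjusted values as estimates.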